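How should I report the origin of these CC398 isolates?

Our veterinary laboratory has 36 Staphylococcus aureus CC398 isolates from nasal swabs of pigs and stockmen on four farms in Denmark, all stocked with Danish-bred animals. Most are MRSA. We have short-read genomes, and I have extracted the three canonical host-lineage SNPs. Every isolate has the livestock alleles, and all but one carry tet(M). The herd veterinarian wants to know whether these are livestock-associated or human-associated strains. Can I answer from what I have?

Yes. Report them as classic livestock-associated CC398.

The three SNPs recognise the livestock lineage prevalent in Europe and North America. They mislead when a "human" result is taken as proof of human association somewhere that another animal lineage circulates. That happens in China, where a separate animal-adapted clade, which includes pig MRSA, carries the human alleles. Recognising that clade takes a tree containing regional animal genomes, backed by missing immune evasion genes and local markers such as tet(L).

Your isolates come from Danish herds and have the livestock alleles. They positively match the lineage the assay was designed to find, so there is no human call to reinterpret. Finish the job in the ordinary way.

1. Check that each of the three positions has good read coverage and an unmixed base call. Repurify and retype any culture that looks mixed.
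2. Assign isolates with clean livestock calls to the classic livestock lineage.
3. Record tet(M) as supporting evidence. It is usual in this lineage but not universal, so its absence from one isolate does not overturn the assignment. Check that isolate's reads in case the assembly missed it.
4. Screen for scn, chp and sak as a routine consistency check. Expect these immune evasion genes to be absent from most livestock isolates, and do not reclassify anything on one gene alone.
5. List host, farm, methicillin resistance and lineage for each isolate. Describe the stockmen's isolates as having livestock-associated ancestry, since lineage alone does not show how a particular person acquired a strain.

You do not need to assemble a new regional reference collection or derive local markers to answer the veterinarian. If you are later asked about spread between the four farms, a core-genome comparison would help, because three SNPs cannot resolve relationships that fine.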